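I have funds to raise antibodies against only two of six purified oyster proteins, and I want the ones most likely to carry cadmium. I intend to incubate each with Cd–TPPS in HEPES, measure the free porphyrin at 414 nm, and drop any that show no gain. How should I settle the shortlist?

Your screen could drop a true carrier, because protein can displace the reagent's peak and may mask freed dye. Begin with 0.1% SDS, which can limit that displacement. The effect is only sparsely documented, so compare cadmium-free TPPS with and without each protein, in both buffer and SDS. Count negatives only where SDS gives a normal 414 nm peak in that comparison, a 432 nm Cd–TPPS blank and a positive with a known binder. Detergent may also unfold metal sites, so verify decisive inclusions and exclusions by ultrafiltration with ICP-MS, omitting dye and SDS, before ordering antibodies.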